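Plating homogenised lymph nodes is supposed to count bacteria that have entered the immune tissue. It also counts those caught in the capsule and attached vessels, so the estimate runs high, and trimming is unlikely to cure it.

Flow cytometry can similarly overstate reporter delivery to an epithelial sheet by including positive cells that were only lying on it. Neither method distinguishes being in a structure from being next to it.

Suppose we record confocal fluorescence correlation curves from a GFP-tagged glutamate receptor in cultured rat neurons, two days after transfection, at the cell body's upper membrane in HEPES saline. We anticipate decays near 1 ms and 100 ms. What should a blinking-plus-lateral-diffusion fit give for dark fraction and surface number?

The 2 µm focus is our whole node, and receptors beneath the membrane are the bystanders. Suspect both values of being too high. With adrenergic receptors, diffusion of intracellular, membrane-bound protein produces a 1 ms decay without any free fluorophore. To find out whether it does here:

1. Fit slow 2D plus fast 3D diffusion, multiplied by photophysics initialised at 5–10 µs.
2. Double the pinhole diameter on a few cells. Treat the fast decay as diffusion if it lengthens, and as photophysics otherwise.
3. Move the focus into the cytoplasm. An intracellular component should gain amplitude while both diffusion coefficients hold steady.
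4. If both tests support it, report "fast intracellular diffusion" separately from the surface receptors.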